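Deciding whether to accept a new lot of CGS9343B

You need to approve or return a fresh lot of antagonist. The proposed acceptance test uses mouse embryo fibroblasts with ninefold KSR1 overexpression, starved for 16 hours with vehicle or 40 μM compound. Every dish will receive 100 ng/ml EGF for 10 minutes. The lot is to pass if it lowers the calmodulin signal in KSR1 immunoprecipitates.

Every dish receives EGF, so the vehicle control will already have lost nearly all its complex. Active CGS9343B prevents that loss without affecting resting binding. It therefore gives the stronger band, and your rule would reject good material.

Include unstimulated dishes for both treatments, and preserve binding with 1 mM calcium in lysis and wash buffers. Express calmodulin relative to precipitated KSR1, taking resting vehicle as 1. Approve the lot when resting values match and stimulated minus resting is near −1 for vehicle but near 0 for compound.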